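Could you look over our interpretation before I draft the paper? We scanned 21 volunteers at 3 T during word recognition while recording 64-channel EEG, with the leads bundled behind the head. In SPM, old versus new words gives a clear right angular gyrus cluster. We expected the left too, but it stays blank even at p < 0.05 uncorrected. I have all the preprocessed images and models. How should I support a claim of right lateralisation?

Those leads were on the head during scanning, so the left angular gyrus may never have been tested. EEG equipment, probably the cables, can darken images locally. SPM discards voxels that fail to exceed 80% of the global mean in any one volume, and one volunteer's hole becomes the group's. No p threshold restores it.

First, overlay the group mask and all 21 individual masks on the anatomy, and calculate the fraction of each angular gyrus included. Compare any holes with dark patches in the mean functional images and with the lead route.

If excluded cortex retains signal, average everyone's normalised, smoothed mean image M to obtain G. Multiply each person's smoothed volumes by G / M, avoiding near-zero denominators, and refit both levels. Shared darkening will persist, so for remaining holes, lower the masking threshold and supply an explicit brain mask.

Evidence for rescaling is thin. Recheck coverage and regress the estimates on regional 1 − M / G, where a relationship suggests lingering artefact. Compare temporal signal-to-noise ratio between sides, then test left against right with matched coverage. Without usable signal, report the region as not assessable.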